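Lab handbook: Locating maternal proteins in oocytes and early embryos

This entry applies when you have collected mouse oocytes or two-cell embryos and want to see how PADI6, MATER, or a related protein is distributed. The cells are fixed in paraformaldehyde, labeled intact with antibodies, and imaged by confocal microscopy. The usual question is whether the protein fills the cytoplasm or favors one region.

1. Begin staining straight after fixation, permeabilization, and washing. Even overnight storage in buffer can give these lattice proteins a false cortical ring.
2. Limit primary antibody to one hour at room temperature. Extending it to improve penetration encourages the same ring.
3. If necessary, pause overnight after the primary, in buffer at 4 °C, because the pattern then holds.
4. Check the effect locally, since evidence is sparse and labs disagree. Compare cells stained immediately with cells stored overnight first. An increased ratio of cortical to interior intensity signals an artifact.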